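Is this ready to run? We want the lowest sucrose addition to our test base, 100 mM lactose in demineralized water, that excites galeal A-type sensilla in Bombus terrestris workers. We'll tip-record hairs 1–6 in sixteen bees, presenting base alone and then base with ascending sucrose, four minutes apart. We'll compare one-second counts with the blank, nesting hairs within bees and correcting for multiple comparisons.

**Best answer:** People will ask about pseudoreplication, but nesting hairs within bees handles that. I'd be more interested in the blank, since a baseline with activity of its own can swallow a small response.

With plain water as the blank, hairs 4–6 fire more than hairs 1–3, and their spikes can't be sorted from the main sugar neuron's. Adding solute suppresses that firing, so the comparison undercounts sugar spikes and can inflate the threshold. Such experiments should use only hairs 1–3.

For that to happen, the blank must evoke water firing that the test solutions then remove. Yours contains 100 mM lactose, a nonstimulating sugar that shuts the water response down above about 10 mM. That response is already off in every solution, leaving nothing for sucrose to suppress. Go ahead with all six hairs, and report the result as the threshold in that base.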